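Pin down part of a model wrongly, and the remaining parts bend to fit the data. Brain spectra, for instance, are fitted as sums of known shapes. Leave out the shape for macromolecules, and the one for the transmitter GABA can spread, probably claiming their signal. Little is left unexplained, so nothing alerts you.

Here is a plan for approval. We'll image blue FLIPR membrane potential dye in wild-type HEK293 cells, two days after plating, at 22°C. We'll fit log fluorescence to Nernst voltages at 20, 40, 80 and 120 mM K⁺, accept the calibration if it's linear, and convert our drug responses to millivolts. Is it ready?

What have we left out this time? Every ion except potassium. And what can bend? The dye's apparent charge. If other conductances restrain the depolarisation, as can happen even in HEK cells, we credit small fluorescence changes with large voltages. The line may look fine while every drug effect is exaggerated.

Keep those steps, because above 10 mM, with K⁺ dominant, Nernst can come within about 10% of voltage clamp. But add a second acceptance test, comparing the fitted charge with the approximate benchmark of −0.7. A magnitude of 1 or higher suggests understated changes. Well below 0.6, they may be double the truth or more, and you should verify electrically before converting anything.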